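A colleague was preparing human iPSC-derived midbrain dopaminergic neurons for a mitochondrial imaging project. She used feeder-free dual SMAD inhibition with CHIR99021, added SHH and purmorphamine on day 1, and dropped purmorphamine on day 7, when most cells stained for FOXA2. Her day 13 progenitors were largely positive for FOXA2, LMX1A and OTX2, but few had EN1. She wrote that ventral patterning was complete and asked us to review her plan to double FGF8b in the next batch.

Her next batch should test longer purmorphamine exposure. FOXA2, LMX1A and OTX2 spread through a culture before midbrain identity is complete, so they cannot show that Hedgehog stimulation has finished its work. Continuing the agonist can markedly raise the EN1-positive fraction while those three percentages stay flat. More FGF8 alone is unlikely to close the gap.

She should split her cultures on day 7, withdrawing purmorphamine from half and keeping it at 2 µM in the rest until patterning ends. Everything else, including SHH and harvest day, must match, across at least three differentiations. She should count EN1/LMX1A double-positive cells, divide by all nuclei, and adopt the schedule that consistently scores highest while preserving FOXA2 and OTX2. qPCR cannot replace counting, because transcripts can rise without more cells turning positive.

Afterward, she can optimize harvest day and a late CHIR boost separately. A useful full schedule begins on day 0 with 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR in Neurobasal with B27, with CHIR titrated so that OTX2 transcripts dip modestly without GBX2 induction. SB431542 comes out on day 5. Purmorphamine at 2 µM and SHH at 100 ng/mL start on day 1, since day 0 addition can lower LMX1A. FGF8b at 100 ng/mL starts on day 9, and CHIR rises to 7 µM on day 11. These four continue until patterning ends, ideally on day 16.

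Because anterior hindbrain also expresses EN1, she should confirm OTX2 co-expression and low GBX2 and KROX20. Before imaging, she should check that mature TH-positive neurons retain EN1 and FOXA2. Evidence for the duration effect is limited and its mechanism is untested, so her own paired cultures should decide.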